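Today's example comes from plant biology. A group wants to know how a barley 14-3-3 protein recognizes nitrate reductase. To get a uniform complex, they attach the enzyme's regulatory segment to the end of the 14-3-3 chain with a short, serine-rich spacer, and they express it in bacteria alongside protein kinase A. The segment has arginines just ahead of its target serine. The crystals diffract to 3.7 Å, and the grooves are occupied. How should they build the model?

You will be tempted to borrow a peptide from a solved structure. But the kinase may also modify the spacer. A serine shortly before those arginines, read backwards, resembles a normal site and can fill the groove in reverse. The phosphate lands in its usual pocket, yet belongs to a residue about five positions early. These maps will show too little of the side chains to warn you.

Begin by listing every serine and threonine in the tail, noting arginines two or three positions away on either side. Calculate maps with no peptide present, and remember that a lone peak could be sulfate.

Now comes the part that matters most. Locate the conserved C-terminal tryptophan in all surrounding subunits, including symmetry mates, because tails often visit another dimer. Measure from its alpha carbon to that of the bound residue. Something n positions along reaches at most about 3.5 × n Å, so six positions cannot span 28 Å. A long gap eliminates early candidates, but a short gap settles nothing, since tethers loop. Therefore follow the connecting density, count the residues it holds, and see which end of the groove it enters. An unbroken path with too few residues for the intended site points to the spacer.

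Build each surviving candidate both ways round, refine them identically, and compare omit density, connectivity, geometry and bulky side chains. Judge each groove separately. If nothing wins, model only the supported backbone and phosphate, and call the assignment ambiguous.

Use mass spectrometry to count and locate the phosphates, remembering that a modified site need not be the bound one. Better still, change the spacer serines to glycine or alanine and see whether the density changes. Leave serine and threonine out of future spacers.

The evidence for reversed binding is slight and its frequency is unknown, so the consensus site remains a sensible first hypothesis to test.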